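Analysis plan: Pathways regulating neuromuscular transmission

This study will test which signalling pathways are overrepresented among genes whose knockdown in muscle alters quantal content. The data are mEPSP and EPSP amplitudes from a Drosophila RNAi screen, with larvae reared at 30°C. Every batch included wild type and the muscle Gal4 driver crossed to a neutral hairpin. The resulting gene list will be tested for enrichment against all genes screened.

Every knockdown carries a muscle driver at 30°C, which alone can lower quantal size by roughly a third and increase quantal content by roughly half. Requiring hits to differ from both controls could therefore remove compensation pathways from the list, since their loss can restore wild-type quantal content.

We will call hits against the neutral-hairpin driver only. Because prior evidence is narrow and excludes RNAi, we will also measure that control's offset from wild type. Heat can make compensation fail, so hits will be retested at 25°C, with knockdown verified, before enrichment is interpreted.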